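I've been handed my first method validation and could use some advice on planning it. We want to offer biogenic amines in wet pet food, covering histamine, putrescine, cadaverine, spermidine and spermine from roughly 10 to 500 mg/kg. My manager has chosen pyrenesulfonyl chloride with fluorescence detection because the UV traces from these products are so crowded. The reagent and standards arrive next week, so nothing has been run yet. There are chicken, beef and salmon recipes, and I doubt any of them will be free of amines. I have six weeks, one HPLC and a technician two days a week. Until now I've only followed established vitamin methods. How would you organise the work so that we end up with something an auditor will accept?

I'd spend two weeks getting the method working, three validating and one reporting. Auditors chiefly want acceptance criteria approved beforehand and traceable records showing you met them. The free Eurachem guide, The Fitness for Purpose of Analytical Methods, is a good framework.

- In week 1, derivatise each amine separately, establish wavelengths and separation, and try six calibration levels with 1,7-diaminoheptane as internal standard. With this reagent, fully labelled histamine can give three widely separated peaks, probably isomers, while the others give one each. Check the count on your system by searching the whole gradient for peaks that grow with concentration and are absent from the reagent blank, then sum their areas in standards and samples. The last can elute just after cadaverine and inflate it, so aim for a resolution of at least 1.5. Order a fish reference material and book an outside comparison now.
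- In week 2, homogenise and freeze portions of a low-amine batch of each recipe. Try 5 g extracted twice with 0.4 M perchloric acid and made up to 50 mL. Check reaction pH, reagent excess and timing, then get the procedure and protocol signed.
- In weeks 3 and 4, run each recipe on three days, unspiked and spiked at 10, 100 and 500 mg/kg in duplicate. That is 72 preparations, so schedule extractions for your technician's days and do one run yourself to include a second analyst.
- In week 5, confirm quantification limits, selectivity, robustness and 48-hour derivative stability, and run the reference material.
- In week 6, estimate uncertainty from precision and bias, write up and repeat anything necessary.

Reasonable criteria are 80 to 110% recovery, repeatability within 10%, intermediate precision within 15%, and calibrators within 15% of nominal (20% at the lowest).

You don't need amine-free food, since you subtract the native level when calculating recovery. Where that swamps the low spike, as spermine may, spike at about the native level and support the quantification limit with a low-amine surrogate matrix.

The main risk is that the food consumes reagent, so compare solvent and standard addition slopes in week 2. If they differ by more than about 10%, dilute further or calibrate in matrix. Watch histamine, spermidine and spermine especially, because diaminoheptane may not track them.

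If time runs short, validate one recipe fully and extend the scope afterwards.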